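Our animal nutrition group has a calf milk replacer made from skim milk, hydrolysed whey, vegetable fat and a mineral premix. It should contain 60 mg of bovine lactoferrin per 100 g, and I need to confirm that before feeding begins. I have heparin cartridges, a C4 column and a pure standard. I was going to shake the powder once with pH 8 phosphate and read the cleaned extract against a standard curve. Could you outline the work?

First find out how much added lactoferrin you can get back from this powder. The protein can cling to food components, and calcium inhibits its capture on heparin. A standard curve corrects neither loss. Plain phosphate often recovers 90% or more from dairy foods, but with partially hydrolysed formula, laboratories range from nearly complete recovery to about half. The reason is untested, and your replacer could fall at either end.

1. Weigh unspiked portions and portions spiked with 25, 60 and 120 mg/100 g.
2. Homogenise in warm 0.2 M phosphate at pH 8, check the pH and centrifuge. Extract the residue again and pool the aqueous extracts.
3. Load a measured volume onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. Run on wide-pore C4 with water and acetonitrile, both containing 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, requiring r² of at least 0.995.
5. Calculate mg/100 g as C × V × D / (10 × m), using eluate concentration C in µg/mL, eluate volume V in mL, the ratio D of total to loaded extract, and sample mass m in grams.
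6. Calculate percentage recovery as 100 × (spiked result − unspiked result) / amount added.
7. If it is below about 90%, also spike a finished extract. Losing that spike implicates the column, while recovering it implicates extraction.
8. To remedy low recovery, prepare fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusting to pH 6.0 last. Capture tolerates this much urea. The additives work best together and recover less towards pH 8. At your low content, consider two or three extractions even then.

That recipe rests on one laboratory's dairy work, so confirm that standards bind in it and repeat your spikes. Report heparin-binding lactoferrin, since protein denatured during drying may go uncounted.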